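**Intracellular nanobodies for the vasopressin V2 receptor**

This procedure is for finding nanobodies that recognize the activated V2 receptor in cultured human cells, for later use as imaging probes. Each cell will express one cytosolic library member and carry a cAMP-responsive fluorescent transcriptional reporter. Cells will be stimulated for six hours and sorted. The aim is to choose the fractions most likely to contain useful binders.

A nanobody that occupies a receptor's G protein pocket can move a transcriptional reporter either up or down. In agonist-secreting yeast, related cytosolic active-state nanobodies boost a mutant angiotensin receptor's response roughly two- to tenfold or more without changing basal signal. AD101, which recognizes the active adenosine A2A receptor, eliminates that receptor's response. The enhancement is established in that yeast system, and V2 in human cells could go either way. Collecting only dim cells would lose any enhancers.

1. **Express a known active-state V2 binder and an irrelevant nanobody in separate cultures.** Use the screening line and format, because a direction seen elsewhere may not carry over. If you have no known binder, plan to collect both tails.
2. **Compare them at zero, intermediate and maximal agonist.** Correct for cell density so that growth differences don't pass for signaling. The result describes this binder's direction only.
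3. **Choose the gate from that result.** This is the decisive step. For relatives of the binder, take bright cells if it raises output and dim cells if it lowers output. If it does nothing, check its expression and the agonist response, then take both. Also take both for a diverse library, since unrelated binders need not agree.
4. **Make any bright gate generous.** Use the agonist dose that best separates binder from control, if you have that comparison, and retain twofold gains. Follow with an unstimulated sort for baseline cells to remove constitutive signal. These settings are inferred from individual yeast clones and are a starting point for libraries.
5. **Check dim cells for receptor and reporter.** Losing either mimics inhibition.
6. **Retest clones individually.** Keep reproducible enhancers even if surface receptor is unchanged, because a surface gain is not required for a hit.
7. **Confirm the target.** Advance clones that spare an unrelated receptor and increase V2's affinity for agonist.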